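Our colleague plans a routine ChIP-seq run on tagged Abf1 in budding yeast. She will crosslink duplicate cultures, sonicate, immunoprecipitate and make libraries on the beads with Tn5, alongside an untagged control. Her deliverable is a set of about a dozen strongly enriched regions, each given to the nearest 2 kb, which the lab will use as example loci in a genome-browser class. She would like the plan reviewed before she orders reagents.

The plan is sound. On-bead tagmentation causes trouble when strand-specific 5′ ends have to locate a binding site. In crosslinked, sonicated yeast chromatin it puts many forward ends to the right of the site and many reverse ends to the left, giving worse end resolution than adapter ligation. This is known mainly from Ume6, and Abf1 appears similar.

Her deliverable, however, is a handful of strong regions to the nearest 2 kb. A read on the wrong side of a site still marks the same locus, and nothing in her analysis depends on the strands flanking that site. Tn5's sequence bias can skew occupancy estimates, and its bias toward long inserts may affect which sites are detected, but she needs neither occupancy nor a complete list. Any dozen convincing regions will serve.

She can work as usual:

1. Crosslink the tagged and untagged cultures, and sonicate the chromatin to 100–500 bp.
2. Immunoprecipitate and wash all samples in the same way.
3. Tagment on the beads, wash, reverse the crosslinks, purify the DNA and amplify the libraries according to her protocol.
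4. Sequence, align and combine both strands into one coverage track per sample.
5. Call enriched regions against the untagged control, and retain those that are strong in both replicates.
6. Inspect the candidates in the browser, discard any that also stand out in the control or lie in poorly mapped repeats, and choose about twelve.
7. Report each as a broad interval at the promised scale.

Broad flanking signal around the peaks would be no reason to repeat the experiment, since the regions will still be easy to recognize. A parallel ligation library would add work without changing what she hands over. The saved steps are a real benefit here, so she should order the Tn5 reagents and go ahead as written.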